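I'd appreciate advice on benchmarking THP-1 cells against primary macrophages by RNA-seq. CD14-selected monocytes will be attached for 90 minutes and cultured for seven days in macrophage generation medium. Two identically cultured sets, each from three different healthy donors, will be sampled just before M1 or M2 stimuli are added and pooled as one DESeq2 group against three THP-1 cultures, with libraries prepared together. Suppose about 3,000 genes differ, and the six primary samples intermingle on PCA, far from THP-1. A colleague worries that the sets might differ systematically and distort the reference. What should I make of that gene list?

Treat the list as a sound description of how your THP-1 cultures differ from unpolarised primary macrophages grown this way.

A difference between sets would matter if it were large relative to the THP-1 contrast, but then the two sets should separate on PCA. Yours intermingle, far from THP-1. Both had identical culture, neither had received polarising stimuli, and the libraries were prepared together. Any small remaining set effect would mostly add to the within-group variance that DESeq2 estimates, costing a few borderline genes rather than creating thousands.

Keep all six donors pooled, rank the genes by shrunken fold change, and examine the pathways you need THP-1 to model.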